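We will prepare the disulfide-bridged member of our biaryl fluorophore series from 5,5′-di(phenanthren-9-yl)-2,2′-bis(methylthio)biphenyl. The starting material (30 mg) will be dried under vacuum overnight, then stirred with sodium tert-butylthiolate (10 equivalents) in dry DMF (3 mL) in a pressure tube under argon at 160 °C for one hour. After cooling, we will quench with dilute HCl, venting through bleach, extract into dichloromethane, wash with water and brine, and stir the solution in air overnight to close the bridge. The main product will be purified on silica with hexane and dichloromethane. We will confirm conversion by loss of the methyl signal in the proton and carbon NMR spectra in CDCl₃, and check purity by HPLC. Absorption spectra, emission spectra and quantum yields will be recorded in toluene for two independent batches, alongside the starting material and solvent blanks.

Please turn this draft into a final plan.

Your evidence for the bridge is that the product lacks the starting material's methyl groups, but it could have lost more than methyl. The first demethylation puts a thiolate right beside the carbon bearing the other ring's methylthio group. At 160 °C in DMF, it could attack that carbon, expel methanethiolate and close a five-membered ring, giving the dibenzothiophene. Excess reagent favours the second demethylation, but it competes with an intramolecular reaction that forms a stable aromatic system. I cannot predict the ratio, though I think the dibenzothiophene could well be the main product.

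That compound would pass every check you list. It has no methyl signal, shares the disulfide's symmetry and number of aromatic resonances, and would give a clean HPLC peak. Two batches would agree, and you would attribute the photophysics of a flat, single-sulfur core to a twisted disulfide.

The other hazards are less troubling. Incomplete demethylation would show in the NMR, and oligomeric disulfides should separate on silica. Air oxidation in dichloromethane without base may be slow, but leftover thiol should reveal itself through its SH signal. Longer oxidation would not help if sulfur had already been lost in the pressure tube.

I would replace the hot thiolate step with a milder Pummerer demethylation, accepting that its yield on this substrate is uncertain. Oxidise one 30 mg portion to the bis-sulfoxide with two equivalents of mCPBA in cold dichloromethane, treat it with trifluoroacetic anhydride, then cleave with triethylamine in methanol and dichloromethane and stir the dilute solution in air. Before making the second batch or recording optical spectra, obtain a high-resolution mass spectrum of the purified product. The disulfide, C₄₀H₂₄S₂, requires a molecular ion at 568.13, against 536.16 for the dibenzothiophene. Some sulfur loss can occur in the source, so proceed with your remaining measurements only if the heavier ion belongs to the main HPLC peak.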